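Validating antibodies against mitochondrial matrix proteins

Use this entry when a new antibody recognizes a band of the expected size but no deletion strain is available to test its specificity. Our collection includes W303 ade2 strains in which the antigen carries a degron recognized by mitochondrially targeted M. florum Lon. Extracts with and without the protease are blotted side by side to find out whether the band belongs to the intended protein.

1. Make synthetic complete medium with 2% glucose and 19 mg/L adenine. These strains degrade the antigen appreciably only after using up their adenine. Supplemented YPD would preserve the band and could lead you to reject a good antibody.
2. Put a fresh colony into 5 mL in a 50 mL tube, and shake for 16–18 hours at 30°C and 180 rpm. Never refresh the culture, because exponential cells retain the antigen even when the ADH1 promoter drives the protease.
3. Allow the red color to develop. It indicates adenine exhaustion, and supplementing to prevent it also prevents degradation.
4. Image a tagged GFP reporter grown in parallel. Its disappearance confirms induction independently of the antibody.
5. Collect strains lacking the protease or the tag at the same time, since growth stage can itself change protein levels.
6. If the antigen also occurs outside mitochondria, blot proteinase K-treated mitochondria so that the other pool cannot mask its loss.
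7. Check a persistent band by an independent method before blaming the antibody, because these conditions were established mainly with reporters.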